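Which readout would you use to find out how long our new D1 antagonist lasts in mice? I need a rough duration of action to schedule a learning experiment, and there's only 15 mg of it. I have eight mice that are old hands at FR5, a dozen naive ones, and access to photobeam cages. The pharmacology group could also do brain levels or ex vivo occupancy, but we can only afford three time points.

I'd use locomotor suppression in the naive mice. Exploration is very sensitive to D1 blockade, whereas overtrained FR5 responding may be less so and could make the drug look shorter acting than it will be during learning.

1. Reserve compound for the learning study first. A 25 g mouse needs only 0.075 mg at 3 mg/kg, so make small volumes.

2. Use the FR5 veterans in the photobeam cages to find a dose that roughly halves activity without catalepsy, working in threefold steps.

3. Give the naive mice that dose or vehicle, six each, early in the dark phase, and record for six to eight hours in 15 minute bins. Dark phase testing keeps controls active enough to reveal recovery. Take the point where the curves rejoin as your rough duration, then cross over after three or four days.

4. Spend your three pharmacology points on ex vivo occupancy at peak effect, half recovery and full recovery. Brain levels are the better choice if the compound dissociates quickly during the assay.

If controls become too quiet, use separate 15 minute tests in a novel arena at different delays. Schedule learning sessions well inside the effective window, ideally in fresh mice.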